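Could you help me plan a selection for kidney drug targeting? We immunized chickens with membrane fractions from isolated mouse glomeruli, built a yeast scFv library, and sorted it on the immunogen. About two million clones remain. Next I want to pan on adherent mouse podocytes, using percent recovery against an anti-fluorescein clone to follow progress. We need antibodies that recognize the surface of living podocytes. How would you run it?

The most useful change is to remove matrix binders from the very first round. Glomeruli are rich in basement membrane, so those clones could outnumber the ones you want. They would stick to matrix your podocytes deposit and easily outperform anti-fluorescein. Collagen alone would probably catch only a minority.

Start extra podocyte plates at least a week early and let matrix accumulate. Treat them briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and check that matrix remains.

In each round, work at 4°C in PBS with 1% BSA. Three blocked matrix wells of a six-well plate, each with 8 × 10⁶ induced yeast, will cover your diversity tenfold. Rock for two hours, then move the free yeast and two washes onto blocked live podocytes. Rock two more hours, wash three times, scrape, and regrow.

Count what each substrate retains as a fraction of its input. Stop when podocyte recovery is far above both matrix and control recovery. I am extrapolating from limited experience with brain vessels, so check individual clones on both substrates, then test soluble scFvs on live podocytes and kidney sections.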